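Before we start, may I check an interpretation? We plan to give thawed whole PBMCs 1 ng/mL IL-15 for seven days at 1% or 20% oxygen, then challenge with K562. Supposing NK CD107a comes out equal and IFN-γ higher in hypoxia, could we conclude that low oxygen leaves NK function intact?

You would be inferring a week's history from its last day, and transient effects escape that kind of sampling. Heart-injury markers in dosed mice can peak and normalise before the animals look ill, probably through rapid clearance once leakage slows.

Your gap can close too, probably because normoxic controls divide and lose cytokine output. You would mistake their decline for hypoxic health.

So no. These cultures give that pattern on day 7 despite suppression of both responses on day 3, and their killing remains impaired. Add a day-3 harvest, and report both arms separately. Use a division dye to compare IFN-γ within generations, where a smaller gap would implicate proliferation. Measure target death on day 7 before calling cytotoxicity preserved.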